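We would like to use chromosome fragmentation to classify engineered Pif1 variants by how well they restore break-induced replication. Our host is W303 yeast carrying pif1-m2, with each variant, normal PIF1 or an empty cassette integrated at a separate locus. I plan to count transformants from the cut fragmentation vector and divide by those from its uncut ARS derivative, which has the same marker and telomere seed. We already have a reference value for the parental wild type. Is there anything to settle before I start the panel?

Settle the denominator first. A circle with a telomere seed can fail to transform pif1-m2 even though no repair is needed. Your empty-cassette strain might therefore have no calculable efficiency. Weak variants might depress the circle count too, making them appear to rescue better than they do.

This behavior is known from one vector in S288C, so it needs checking in W303 and with your variants. Pilot your circle beside a CEN/ARS plasmid with the same marker and no telomeric DNA. Plate the mutants' seed-bearing transformations in full. If both plasmids fail, examine competence and selection. Your original circle is suitable only if its yield relative to the seed-free one is similar across the panel.

Otherwise, use the seed-free plasmid throughout. Transform aliquots of each preparation with 100 ng of control or cut vector, correct for the fractions plated, and divide cut-vector colonies by control colonies. Run at least three independent experiments, including the PIF1-restored strain and parental wild type. Replace your old reference value, since a different control changes the scale.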